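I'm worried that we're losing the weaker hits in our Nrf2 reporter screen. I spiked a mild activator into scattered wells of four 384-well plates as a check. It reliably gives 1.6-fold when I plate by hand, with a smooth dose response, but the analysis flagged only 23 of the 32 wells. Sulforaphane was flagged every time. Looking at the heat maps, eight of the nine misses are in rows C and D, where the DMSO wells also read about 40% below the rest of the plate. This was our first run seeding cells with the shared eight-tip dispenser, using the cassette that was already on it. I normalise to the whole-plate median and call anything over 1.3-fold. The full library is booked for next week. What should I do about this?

Sort out the dispenser before running the library, because one channel is very probably delivering too few cells. On a 384-well plate, each of the eight tips usually fills two adjacent rows, so C and D share the second tip. A 1.6-fold response on a 60% baseline reads as 0.96 against the plate median and is missed, whereas sulforaphane is strong enough to clear the cutoff anyway.

Dispense into preweighed tubes to compare the channels, then clean or replace the cassette, ideally getting your own for the screen. Strain the cells, keep them gently mixed, prime well and flush afterwards. If volumes match, seed a plate and check cell numbers by nuclear stain or ATP assay. If those are even too, check the compound and detection reagent additions.

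Meanwhile, reanalyse your four plates against row medians, which should recover most of those eight misses. Row normalisation is also a useful safeguard for the library, provided actives aren't clustered by row, but sparse cells may respond differently, so you still need even seeding.

Then repeat the spike test this week, covering every row. Go ahead if the DMSO rows agree within about 10% and you recover at least 30 of 32 wells. Otherwise, seed with a multichannel pipette or move the booking.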